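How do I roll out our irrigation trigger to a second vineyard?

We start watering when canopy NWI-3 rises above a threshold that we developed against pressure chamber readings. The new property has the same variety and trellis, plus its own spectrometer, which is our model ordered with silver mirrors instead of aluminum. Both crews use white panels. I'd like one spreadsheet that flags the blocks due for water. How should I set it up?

Put a conversion column ahead of the flag, because your threshold belongs to the original spectrometer's scale. Different mirrors can shift NWI-3 despite the panels. Overreading R970/R880 by just 2% raises the index about 0.01, which would have you watering early. This effect is thinly documented, so you need your own conversion.

1. Bring the units together and read the same vines at the same moment, from well watered to stressed. Match height, field of view, panel, and smoothing.
2. Calculate d = original − new, and plot it against each pair's mean.
3. If the plot is flat, use converted = new + mean d. If it slopes, get a slope and intercept from Deming regression, which allows for error in both units.
4. On vines left out of the fit, ideally on another day, confirm that the remaining differences center on zero.

Apply the trigger to converted values, and pressure-chamber any block within the combined measurement and calibration uncertainty of it. Until the units have been paired, schedule the new property by leaf water potential.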